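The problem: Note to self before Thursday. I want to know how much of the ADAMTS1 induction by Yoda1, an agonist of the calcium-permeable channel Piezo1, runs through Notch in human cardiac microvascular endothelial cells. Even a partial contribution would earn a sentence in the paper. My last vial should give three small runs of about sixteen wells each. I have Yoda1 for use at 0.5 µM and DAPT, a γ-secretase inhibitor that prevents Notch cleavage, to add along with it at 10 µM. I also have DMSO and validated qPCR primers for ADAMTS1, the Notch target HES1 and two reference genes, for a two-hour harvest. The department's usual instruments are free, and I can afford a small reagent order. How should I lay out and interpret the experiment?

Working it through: The natural design crosses Yoda1 or vehicle with DAPT or vehicle, and reads a smaller induction as Notch dependence. That works only if Notch cleavage is the sole relevant thing DAPT changes.

Extra solvent is dealt with by matching DMSO, and lowered basal expression is revealed by DAPT alone. Simultaneous addition might let some cleavage escape, but HES1 will indicate whether the block worked. Substantial toxicity within two hours is unlikely.

Harder to dismiss is that DAPT, a lipophilic compound in twentyfold excess over Yoda1, could weaken the stimulus itself. Piezo1 is known to be sensitive to its membrane environment, and Yoda1 is poorly soluble and generally submaximal at this dose. A modest loss of calcium entry would lower both ADAMTS1 and HES1, looking exactly like a partial Notch contribution. This is a risk rather than an established action of DAPT, but nothing in the qPCR could expose it, and a partial effect is enough to reach the paper.

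The reagent order should therefore go on a calcium dye such as Fura-2 AM. In each run, use twelve wells for the four conditions in triplicate, harvested at two hours. Seed the remaining four wells' worth of cells into a 96-well plate at matching confluence. On a departmental plate reader or microscope, record calcium responses to the same four mixtures, with DAPT added together with Yoda1 exactly as for the RNA, comparing both peak and sustained signals.

Treat each run as one replicate. Calculate the Yoda1-induced increase in ADAMTS1 with and without DAPT, each above its own control, and report the fraction lost in all three runs. If calcium entry falls too, that fraction cannot be assigned to Notch. If HES1 induction persists, the block is unconfirmed. If HES1 is suppressed but ADAMTS1 is unaffected, a large Notch contribution at two hours is unlikely.

If calcium is preserved while both inductions fall, the sentence is earned. Since γ-secretase has other substrates, it should say that the induction is partly γ-secretase dependent, consistent with Notch acting downstream of Piezo1.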